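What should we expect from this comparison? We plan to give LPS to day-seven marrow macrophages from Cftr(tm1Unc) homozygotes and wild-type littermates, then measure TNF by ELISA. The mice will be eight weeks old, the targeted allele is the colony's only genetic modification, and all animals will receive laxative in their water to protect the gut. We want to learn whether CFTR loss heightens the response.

With a knockout that has been helped to survive, I first ask whether the help puts back what was removed. An unnoticed supply can make a needed protein look unnecessary. In the gut-corrected version of this strain, the FABP-hCFTR transgene is expressed in macrophages, so normal responses there cannot rule out a role for CFTR.

That requires a second CFTR gene, however, and your colony has none. A laxative keeps the bowel moving without supplying the channel.

Go ahead with these donors and your routine confirmation of the knockout in the cultured cells. More TNF than wild type is the reasonable expectation, though I can't promise its size. Process littermates together, count each mouse as one replicate, and read the comparison as a test of CFTR loss.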